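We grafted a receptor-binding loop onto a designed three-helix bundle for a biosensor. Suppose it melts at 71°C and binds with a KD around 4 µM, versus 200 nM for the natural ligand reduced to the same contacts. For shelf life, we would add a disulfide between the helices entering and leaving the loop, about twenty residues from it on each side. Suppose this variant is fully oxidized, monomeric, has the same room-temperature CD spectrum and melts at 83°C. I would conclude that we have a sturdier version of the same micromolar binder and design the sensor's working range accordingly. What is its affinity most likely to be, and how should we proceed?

My first instinct is that a disulfide twenty residues away should leave binding alone. That is roughly 30 Å along a helix, so a direct clash with the receptor is unlikely. Full oxidation and a monomeric state remove mixed redox forms and avidity as concerns. A protein melting at 71°C should also be almost entirely folded at room temperature, so the extra twelve degrees cannot recruit many more folded molecules.

But why does the graft bind twentyfold more weakly than a ligand making the same contacts? That gap, about 1.8 kcal/mol, suggests a cost of getting the loop into its binding shape. The loop could be intrinsically floppy or strained, in which case a remote crosslink would do little. Alternatively, the helices holding it could be moving. Designed bundles can be very heat stable while their helices slide, rotate or splay among packing arrangements, only some of which present the loop properly. CD mostly reports helix content and would miss this.

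This disulfide joins exactly the two helices that position the loop's ends. Because helices are fairly stiff, fixing their register at the far end can restrict the loop despite the distance. It could lock in the wrong arrangement, but clean oxidation and substantial stabilization suggest that it suits the intended fold, which was presumably designed to present the loop correctly.

I therefore lean toward tighter binding, plausibly severalfold, with a KD from several hundred nanomolar to about 1 µM. The 200 nM figure is a reasonable benchmark for full recovery. I am only moderately confident of the direction and less so of the size, but a sensor built around 4 µM would risk saturating too early. I would keep the disulfide and titrate the variant beside its parent in sensor buffer, from about 10 nM to 50 µM, before fixing the working range.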